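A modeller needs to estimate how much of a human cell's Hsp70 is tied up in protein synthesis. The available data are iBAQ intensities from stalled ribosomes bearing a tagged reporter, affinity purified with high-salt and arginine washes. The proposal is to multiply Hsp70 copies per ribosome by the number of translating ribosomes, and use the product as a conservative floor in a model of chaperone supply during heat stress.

Start with what contributes to the measurement. Occupancy is M = iBAQ(Hsp70) / mean iBAQ(60S proteins). Digestion erases location, so

M = sC + B,

where C is cellular occupancy on the chain, s is the fraction surviving purification, and B is Hsp70 bound elsewhere. M is a guaranteed floor for C only if B is negligible. Yet the wash that lowers s may raise B, by removing the 40S and uncovering proteins such as eL24. B could be all of M, and multiplication would carry that error into the model.

The terms suggest three tests. Interface binding requires exposure, so check for depleted 40S proteins and recovered eIF6. C should generally vary with folding while B stays steady, so compare identically purified chain lengths. Above all, the terms differ in location, so map crosslinks against the chain, ribosome and associated factors, confirming that the chain yields some links.

Constant M with solely ribosomal contacts leaves C undetermined, which does not mean zero. The modeller then needs gentler or in-cell measurements. Exposure remains an inferred cause, and one reporter cannot represent all translation anyway.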